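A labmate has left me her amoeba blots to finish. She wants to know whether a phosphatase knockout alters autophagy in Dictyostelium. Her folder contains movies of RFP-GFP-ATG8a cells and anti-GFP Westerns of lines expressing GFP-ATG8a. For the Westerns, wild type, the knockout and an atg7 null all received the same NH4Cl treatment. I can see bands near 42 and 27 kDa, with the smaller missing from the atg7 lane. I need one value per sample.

Scoring free GFP is the obvious first move, and here it is correct. I would look for a joined RFP-GFP product near 54 kDa if these lysates contained the tandem reporter, which can be cleaved without releasing GFP alone. But she used that construct for the movies. The blotted lines have just GFP on ATG8a, and their small band depends on ATG7.

I'll subtract background, calculate 27 kDa signal / (27 kDa signal + 42 kDa signal), and compare the knockout with wild type as a relative measure of cleavage.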